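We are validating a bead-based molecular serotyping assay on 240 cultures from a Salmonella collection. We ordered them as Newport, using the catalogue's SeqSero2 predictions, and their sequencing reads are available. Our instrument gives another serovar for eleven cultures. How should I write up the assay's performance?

First run SeqSero2 yourself on all 240 genomes. Catalogue predictions can differ from a fresh run, often in one direction, and could explain most of your eleven. How often this happens in collections is uncertain, so report matches divided by cultures tested against each source.

For conflicts, build a tree of the disputed antigen gene with confirmed references, and cluster core allele profiles and gene content. Rename cultures where these support your rerun, then check with antisera. A core genome MLST label of Newport settles nothing, because it only identifies the closest reference.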